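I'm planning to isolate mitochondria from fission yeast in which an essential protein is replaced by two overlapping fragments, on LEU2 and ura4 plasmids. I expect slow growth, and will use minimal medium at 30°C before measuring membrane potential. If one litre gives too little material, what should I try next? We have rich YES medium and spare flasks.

Your plan expands sick cells that carry the ingredients of their own cure. Whenever that happens, a rare recovered cell can leave most of the descendants. With yeast CRISPR plasmids bearing a repeated promoter, for instance, large colonies tend to be unedited, probably because recombination has removed the burdensome machinery.

Your overlap could likewise rebuild the whole gene, making membrane potential look too normal. In budding yeast, full-length protein can reappear after one nonselective night. For your species that is a suspicion, which a blot should settle.

Use the spare flasks and allow more time. Keep every plate, starter and main culture in minimal medium lacking both leucine and uracil, even though the cells seem to need both plasmids anyway. A rebuilt gene would free them from one. Try three litres, harvested in log phase, and probe each preparation with antibodies recognising both fragments beside a full-length control. Discard any showing the intact protein.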